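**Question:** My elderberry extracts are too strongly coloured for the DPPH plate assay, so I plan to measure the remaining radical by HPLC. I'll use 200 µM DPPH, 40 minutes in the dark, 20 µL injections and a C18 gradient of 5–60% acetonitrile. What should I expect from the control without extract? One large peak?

**Best answer:** You are putting a new process between an unstable molecule and its detector. Whenever a measurement can itself do chemistry, the starting form is undercounted and a product appears that the experiment never made. PCR assays of the plant RNA bZIP60 have this trouble: wholly unspliced template can give a small "spliced" peak, probably because a folded region is miscopied.

For you, the process is the separation and the product is DPPH-H, the same reduced form that antioxidants generate. Your control will probably show DPPH-H and little or no radical, as though it had already been scavenged. You would have nothing to calculate inhibition against.

Gradients that begin with mostly water use up DPPH during the run, and even 1 mM can vanish. Before spending any extract, inject DPPH alone at 0.5, 1, 1.5, 2, 2.5 and 3 mM with your exact method. Divide the radical area at 517 nm by the earlier DPPH-H peak's area at 330 nm, and choose a concentration beyond where that ratio stops climbing. About 2 mM is a guide to the threshold, though yours may differ, so plan on 2.5 mM.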